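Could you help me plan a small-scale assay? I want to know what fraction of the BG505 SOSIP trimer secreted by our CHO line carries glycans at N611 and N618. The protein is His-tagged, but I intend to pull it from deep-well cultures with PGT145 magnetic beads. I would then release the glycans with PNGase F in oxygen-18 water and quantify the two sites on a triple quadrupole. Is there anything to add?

Add a second purification before committing to the beads. BG505 trimer isolated with PGT145 shows upwards of 20% more occupancy at a few sites than trimer isolated by its tag and sized, apparently because the antibody favors more completely glycosylated molecules. N611 and N618 are both affected, despite their distance from the apex. Your cells and bead format may give a different gap or none, so a standard correction won't serve. Nor will a precise instrument help, as it sees only what you recover.

1. Pool enough wells to supply a size-exclusion run, clarify the medium, and divide it in two.
2. Process one portion with the PGT145 beads, exactly as you would in the routine assay.
3. Bind the other to Ni-NTA, elute, and collect the trimer peak by size exclusion. Nickel resin also retains monomers and dimers, so don't analyze its eluate directly.
4. Digest and deglycosylate replicate aliquots of both preparations together. Extend your target list to the other sites you can measure, particularly N190 and N197.
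5. For each site, calculate occupancy as the amount of labeled, formerly glycosylated peptide divided by the sum of that and the unmodified peptide.
6. Compare the preparations one site at a time against the replicate error. Don't average across the protein, because the sites that agree will dilute the ones that don't.
7. If you find a gap, repeat the split with an independent harvest.

Should the gap persist, give both numbers with their purification routes. The nickel figure is a usable estimate for secreted trimer, but I wouldn't present it as the correct answer against which the beads have failed. For any bead-purified protein you later use as a reagent, the bead figure is the relevant one.

Run the split on your first pool, and move to beads alone only if the two routes match within error.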